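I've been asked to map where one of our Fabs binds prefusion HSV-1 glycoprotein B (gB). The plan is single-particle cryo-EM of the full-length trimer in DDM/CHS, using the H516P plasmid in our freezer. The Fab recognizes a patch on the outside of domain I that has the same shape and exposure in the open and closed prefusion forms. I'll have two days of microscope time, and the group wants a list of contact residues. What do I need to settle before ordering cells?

Prefusion gB particles come in two conformations, and the construct largely decides which I get. In full-length, detergent-solubilized HSV-1 gB, H516P traps the open, primed trimer, as does N511P. Wild type is already about three-quarters or more closed. If I needed the sealed apex, I would leave out both prolines and use wild type for native detail, or the S392C/A527C disulfide for uniformity.

But this Fab's patch is the same in both forms, so an open trimer will give me the contacts I want. H516P also keeps the protein out of the postfusion form and spares me from sorting a mixture. The freezer plasmid suits the job, and the work can run in the ordinary way.

First, I'll verify the plasmid and express it in Expi293F cells. I'll extract in 1% DDM/CHS at pH 8.0 for 2 hours at 4°C, purify through the affinity tag, and collect the trimer peak from size exclusion, with detergent present throughout.

Next, I'll add a modest molar excess of Fab over gB protomers, freeze grids, and screen for thin ice and a good spread of views. The best grid gets the two days of collection.

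After motion correction, CTF estimation and picking, I'll remove junk in 2D and classify in 3D for Fab occupancy. I expect a cracked apex and a helix kink near residue 511. Those belong to this construct and are no reason to discard particles.

Finally, I'll refine locally around domain I and the Fab variable domains, build the interface, and list the residues within about 4 Å of the Fab. I'll describe the model as a complex with open prefusion gB.

I'm ordering the cells and going ahead with H516P.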